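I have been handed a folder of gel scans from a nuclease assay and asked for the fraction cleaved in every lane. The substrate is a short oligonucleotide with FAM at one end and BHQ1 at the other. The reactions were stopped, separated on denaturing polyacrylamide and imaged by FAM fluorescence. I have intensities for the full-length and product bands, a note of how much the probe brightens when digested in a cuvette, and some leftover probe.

BHQ1 can lose most of its quenching during denaturing electrophoresis, probably through chemical modification, leaving intact probe over half as bright per mole as product. Correcting with the cuvette value or a FRET distance could therefore make me greatly underestimate cleavage. The evidence is narrow, so I need this probe's own ratio. I will run equimolar intact and fully digested standards and divide product intensity by intact intensity to get f. Each lane's fraction cleaved is then P/(P + f × S), with P and S the background-subtracted product and full-length signals.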